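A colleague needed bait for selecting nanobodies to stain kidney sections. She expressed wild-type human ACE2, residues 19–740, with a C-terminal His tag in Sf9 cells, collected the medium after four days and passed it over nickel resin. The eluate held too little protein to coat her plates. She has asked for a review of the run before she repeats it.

Most people would first make fresh baculovirus, but expression may be fine. ACE2 is a zinc carboxypeptidase that can trim away its own C-terminal tag during culture. She should blot the medium with anti-ACE2 and anti-His antibodies, since strong ACE2 with weak His signal indicates tag loss. Bait needs no activity, so she should then introduce T371W, which blocks the substrate pocket, preserves the tag and gives about 10 mg/L without EDTA. Protecting wild type with EDTA instead would give only 1 mg/L or less.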